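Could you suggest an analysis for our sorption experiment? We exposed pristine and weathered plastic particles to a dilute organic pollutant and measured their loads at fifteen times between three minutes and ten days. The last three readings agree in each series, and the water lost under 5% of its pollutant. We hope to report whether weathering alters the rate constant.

Curves like yours often arise in two stages: a rush of uptake as diffusion layers build within the polymer, then a slower approach to equilibrium. One exponential starting from zero blends the stages, so even a close fit can exaggerate k by up to an order of magnitude and flip the weathering effect. Plan to remove the origin from each series and fit the loads to q = qe − (qe − q0)exp(−kt). Estimate the equilibrium load qe, the rapid contribution q0 and k together. Then compare the constants, treating differences under about twofold cautiously.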